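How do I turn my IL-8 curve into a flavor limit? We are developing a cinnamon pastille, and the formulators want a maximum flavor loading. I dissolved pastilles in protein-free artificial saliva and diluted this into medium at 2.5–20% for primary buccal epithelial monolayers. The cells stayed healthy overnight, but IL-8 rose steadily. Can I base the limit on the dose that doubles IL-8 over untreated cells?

Interpolating against untreated cells is customary, but your limit could end up describing the saliva. That vehicle alone can raise monolayer IL-8 dose-dependently, sometimes around 15-fold, in healthy cells.

Titrate plain saliva from 1 to 20% and take the highest level within a predefined margin based on untreated-well variability. If every level fails, dissolve pastilles in medium or evaluate blanks on 3D tissue. Then vary flavor loading at constant saliva, including an unflavored pastille, and divide by the matched saliva blank. Estimate your doubling dose from that new curve.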